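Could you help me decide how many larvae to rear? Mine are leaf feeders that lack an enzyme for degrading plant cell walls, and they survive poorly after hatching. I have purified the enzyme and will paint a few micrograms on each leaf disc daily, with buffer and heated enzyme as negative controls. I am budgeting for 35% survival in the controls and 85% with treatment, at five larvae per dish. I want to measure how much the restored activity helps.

Budget for the heated enzyme to rescue some larvae too. Its mass looks trivial beside total leaf protein, but much of that is locked behind walls, while yours is free to digest.

Add a fourth group given an equal mass of serum albumin, and keep the wetting agent identical. Verify that heating abolishes activity and that the unheated enzyme works both in the coating and after ingestion.

Partial rescue has little evidence across species, so pilot it if you can. Otherwise, put both protein controls at 60%. For survival proportions a and b, you need about 7.85 × [a(1−a) + b(1−b)]/(a−b)² larvae per group for 80% power at the two-sided 5% level. The harder comparison, 35% against 60%, needs 59. Multiply by 1 + 4ρ for dishes of five. An assumed within-dish correlation ρ of 0.1 makes that 17 dishes per group. Try controls at 50% and 70% too, since either more than doubles the requirement.

Fit a Cox model accounting for dishes. Report active against heated enzyme as the catalytic effect, and albumin against buffer as the effect of extra protein.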